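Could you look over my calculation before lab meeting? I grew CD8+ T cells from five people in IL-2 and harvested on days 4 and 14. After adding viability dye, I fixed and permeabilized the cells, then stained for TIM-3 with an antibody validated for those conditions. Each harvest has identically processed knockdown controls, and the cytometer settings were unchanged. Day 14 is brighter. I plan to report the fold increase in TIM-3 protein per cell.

A quick fold change can point the wrong way when it comes from intact cells, since late effectors may show less TIM-3 outside while accumulating more inside. You permeabilized before adding the antibody, however, so your signal already includes both pools and that concern does not apply.

Go ahead with your calculation. Gate on single cells that excluded the viability dye, subtract each harvest's control median, and divide day 14 by day 4 within each donor. Show the five ratios with their geometric mean, and label the axis as relative total TIM-3.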